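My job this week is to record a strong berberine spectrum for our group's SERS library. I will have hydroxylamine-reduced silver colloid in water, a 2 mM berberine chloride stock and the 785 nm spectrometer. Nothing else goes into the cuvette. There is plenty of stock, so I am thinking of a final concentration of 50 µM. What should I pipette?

Much less than that. On this colloid without an aggregating agent, berberine's signal peaks near 1 µM and sits on a low plateau from 10 to 100 µM, so 50 µM would cost me signal. I'll scan final concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM, using one colloid batch and equal times after mixing, and choose by the band area at 1242–1308 cm⁻¹. My working choice is 1 µM: dilute the stock to 20 µM, add one volume to nineteen volumes of colloid, and measure immediately.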